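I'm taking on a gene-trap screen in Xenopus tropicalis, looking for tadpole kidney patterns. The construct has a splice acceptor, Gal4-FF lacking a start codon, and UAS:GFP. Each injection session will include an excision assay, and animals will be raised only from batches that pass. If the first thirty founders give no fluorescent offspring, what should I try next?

Dead transposase is what everyone would suggest, but the excision assay covers that.

What bothers me is asking a softened activator to work on a small ration while joined to an arbitrary protein. If the output of most events falls short of visibility, collecting more events mostly adds more invisible ones.

Here the trapped frog gene would provide both the ration and the partner. In zebrafish, Gal4-FF can give no lines in this arrangement, probably for that reason. That rests on one backbone, and I can only suspect it in frogs. Still, raising another thirty might cost many months while I went on discarding real traps.

So my next move would be Gal4-VP16, and I'd do better to start with it. The toxicity that Gal4-FF is meant to avoid isn't evident in zebrafish fusion lines, though I'll inspect the tadpoles for defects. I'll inject both constructs into sibling embryos at equal doses, with and without transposase, and photograph them at one stage and exposure. Controls without transposase should stay dark. If Gal4-FF is dimmer, I'll drop it and raise the brightest quarter or so of the Gal4-VP16 animals.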